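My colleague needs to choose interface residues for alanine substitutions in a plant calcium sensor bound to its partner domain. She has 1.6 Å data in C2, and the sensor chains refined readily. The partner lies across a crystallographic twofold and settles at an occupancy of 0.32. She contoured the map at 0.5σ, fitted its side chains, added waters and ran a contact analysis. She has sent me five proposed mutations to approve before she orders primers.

The telling detail is a whole domain at one-third occupancy lying across a twofold. Its density is superimposed on its symmetry mate's at every contour, so an apparent bridging water could be a side chain of the other orientation. The primers should wait for this rebuild.

1. Rule out twinning, a wrong space group and overlooked superlattice spots, which call for other remedies.
2. Find the smallest clash-free ordered arrangement. If the alternatives can alternate along c, triple c so that successive sites hold one orientation, the other and nothing. Confirm that the C2 operators reproduce this lattice.
3. Copy each sensor chain by one and two original c translations. Place the partner once, clear of its mates, and make every occupancy 1.
4. Use REINDEX to convert the merged data to (h, k, 3l). Completeness drops to a third.
5. Extend the free-R flags to all supercell reflections, including unmeasured ones, while retaining the old assignments. This is the decisive step, because REFMAC5 then puts calculated values into the missing 2mFo−DFc terms and the two orientations come apart. View the map near 1.5σ, equivalent to her 0.5σ.
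6. In Coot, correct the partner and one copy of each sensor chain, and add solvent. Every round, regenerate the translated copies, refine with NCS restraints, and validate geometry and rotamers.
7. Return to the measured cell, delete the duplicates, and set the partner and its solvent to 0.33, leaving the sensors at 1. Run REFMAC5 once against the original data. Deposit this version with a description of the disorder, supplying the supercell model and map coefficients as support.

Two-thirds of the supercell map terms come from the model, so the fit will flatter her. Difference peaks still repeat with the original cell and must be assigned by chemistry and contacts. The benefit has not been quantified, so she should check R-free and difference density after collapsing, then recalculate the contacts and choose her mutations.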